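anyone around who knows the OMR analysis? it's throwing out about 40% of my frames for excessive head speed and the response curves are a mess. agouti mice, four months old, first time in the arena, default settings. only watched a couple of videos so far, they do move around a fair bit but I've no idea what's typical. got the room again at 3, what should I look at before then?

Start by watching the rejected frames with the tracking overlay on. My first bet is tracking jumps being counted as fast head movements, with first-day exploration adding to it. New mice do move a lot, but I wouldn't accept 40% without checking.

Pick about twenty rejected stretches across your best and worst animals, and see which of these fits:

- If the marker jumps to the tail or a shadow, it's tracking. You'll see speed spikes lasting a frame or two. Agouti fur can blend into a gray platform, so adjust the detection threshold, tighten the search region, and even out the lighting or use a more contrasting platform top.
- If the marker stays on the head while the mouse turns, rears or grooms, the filter is doing its job. Rejections will come in longer bouts, and the mice need habituation.
- If the marker is right and the mouse is calm, check the settings. Frame rate, pixel scale and threshold units must match your recordings. At high frame rates, small jitter can also exceed the limit, which a three to five frame median filter should reduce.

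If someone has a good older recording from that rig, run it through your settings. Heavy rejection there too points to the analysis. Don't just raise the cutoff: following movements are generally no faster than the stripes, often 12 degrees per second, so admitting fast turns mostly adds noise.

At 3, try just two or three mice. Bring the cages in 30 minutes early if you can, and give each mouse about five minutes on the platform with gray screens. Start with an easy stimulus, around 0.1 to 0.2 cycles per degree at full contrast, in both directions, and analyze the first mouse before continuing. You want fewer rejections and clearly more movement with the stripes than against them.

If they're still restless, use today for habituation and test tomorrow. Keep the original videos, since tracking and settings problems can often be fixed by reanalysis.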